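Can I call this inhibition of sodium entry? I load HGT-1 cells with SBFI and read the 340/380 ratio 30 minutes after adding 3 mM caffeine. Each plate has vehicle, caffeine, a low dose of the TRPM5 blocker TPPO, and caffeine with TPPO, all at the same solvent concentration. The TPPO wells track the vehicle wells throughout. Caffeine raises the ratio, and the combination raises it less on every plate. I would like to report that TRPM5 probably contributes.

Yes, you can analyze this as an ordinary blocker experiment.

Trouble arises when a blocker moves the signal by itself. In HGT-1 cells, 500 μM TPPO lifts the SBFI signal about as much as 3 mM caffeine, and the pair gives about double, even though silencing TRPM5 removes most of caffeine's effect. Nicotine lowers resting sodium, and 9-phenanthrol overlaps the dye's spectrum. Under those conditions, the conclusion has to rest on knockdown.

Your TPPO wells track vehicle, so your dose has no baseline shift to confuse the comparison. For each independent experiment, take the mean ratios and calculate:

Inhibition = 1 − (combination − TPPO)/(caffeine − vehicle).

Report the mean and confidence interval across experiments, state the TPPO concentration, and plot all four conditions. Describe the result as inhibition of the SBFI response, since fluorescence percentages are not concentration changes. A reproducible reduction supports your statement that the response is sensitive to TPPO and that TRPM5 probably contributes.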